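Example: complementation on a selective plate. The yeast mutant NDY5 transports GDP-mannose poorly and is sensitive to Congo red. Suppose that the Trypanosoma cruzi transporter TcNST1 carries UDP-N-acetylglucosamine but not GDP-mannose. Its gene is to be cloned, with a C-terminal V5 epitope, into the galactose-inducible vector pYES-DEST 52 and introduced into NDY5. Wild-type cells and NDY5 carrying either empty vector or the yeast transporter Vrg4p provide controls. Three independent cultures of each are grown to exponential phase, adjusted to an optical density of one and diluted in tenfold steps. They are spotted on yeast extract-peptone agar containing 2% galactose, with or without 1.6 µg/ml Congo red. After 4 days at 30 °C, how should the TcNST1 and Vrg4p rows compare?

The protocol includes a V5 epitope but no blot for it, and yeast do not always make a foreign membrane protein well or deliver it to the Golgi. That would matter if we were using failed rescue to discover the transporter's specificity. Here the specificity is given, and the question is what will grow. Absent TcNST1 supplies no GDP-mannose, and neither does abundant, correctly located TcNST1, so expression does not change the prediction.

Congo red sensitivity in NDY5 arises because too little GDP-mannose enters the Golgi, leaving wall proteins poorly mannosylated. Galactose-induced Vrg4p restores that supply, whereas transporting UDP-N-acetylglucosamine cannot replace it.

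On Congo red, the Vrg4p row should therefore grow well into the higher dilutions, much like the wild type. The TcNST1 row should resemble the empty-vector row, with little or no growth beyond the densest spots. Without the dye, all rows should grow through the dilution series, showing that viable cells were spotted in comparable numbers. Vrg4p rescues the mutant, and TcNST1 does not.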